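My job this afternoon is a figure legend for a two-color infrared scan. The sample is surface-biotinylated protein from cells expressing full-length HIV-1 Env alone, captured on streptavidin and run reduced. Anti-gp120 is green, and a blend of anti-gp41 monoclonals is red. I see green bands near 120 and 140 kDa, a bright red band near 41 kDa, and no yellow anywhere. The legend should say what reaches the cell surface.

No yellow need not mean no precursor. The red antibodies might recognize free gp41 yet miss gp160, leaving it pure green at 140 kDa. My provisional label for that band is therefore uncleaved Env, though I must verify it in this system. After confirming the epitope, I will stain a duplicate membrane with 2 µg/ml 2F5, which binds gp41's membrane-proximal external region. An Env-negative pulldown will show background, and a matched gp160 load will show sensitivity. Dim but specific upper-band staining, absent from the lower band, would back my label, with deglycosylation and GNA binding as secondary evidence.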